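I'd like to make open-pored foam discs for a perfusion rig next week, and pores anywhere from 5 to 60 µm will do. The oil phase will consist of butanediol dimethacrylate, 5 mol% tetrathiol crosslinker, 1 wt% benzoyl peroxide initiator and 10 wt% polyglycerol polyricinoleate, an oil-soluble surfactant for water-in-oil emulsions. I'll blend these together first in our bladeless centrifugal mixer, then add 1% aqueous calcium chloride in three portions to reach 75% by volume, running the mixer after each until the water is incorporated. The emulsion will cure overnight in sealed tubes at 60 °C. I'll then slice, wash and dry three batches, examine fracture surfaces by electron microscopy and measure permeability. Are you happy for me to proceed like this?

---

The ingredient with the most scope for doing a second job is the tetrathiol. Besides crosslinking, it is a chain transfer agent, so it can delay gelation and give droplets longer to merge. At 5 mol%, though, it sits in a monomer that is itself a crosslinker and should still gel early in the reaction. Thiols can also react with peroxide, which might start the cure in a warm mixer. With no amine accelerator and only brief mixing, I think setting before the water is incorporated is unlikely. Meanwhile, the thiol helps the cure tolerate the oxygen sealed in your tubes.

Closed pores would be the more costly failure, since 75% water is barely above the packing limit for equal spheres. Would the films between droplets open? Your initiator is dissolved in the oil, so polymerisation should proceed throughout that phase, with shrinkage tearing the thinnest films. From my general knowledge of these foams, oil-phase initiation with this surfactant favours open windows, whereas initiation from the water tends to leave sealed skins. You are on the favourable side of that distinction.

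The calcium chloride could upset an ionic emulsifier, but yours is nonionic, and the salt's osmotic effect suppresses water transfer from small droplets to large ones. That helps the emulsion survive warming to 60 °C. The surfactant could linger as an oily coating or soften the polymer, but you already wash the discs, and such a densely crosslinked network should withstand drying without collapse.

That leaves pore size. Plenty of surfactant favours small droplets, while a bladeless mixer stopped once the water is incorporated gives fairly modest shear and entrains little air. I would expect pores around ten to a few tens of micrometres, connected by smaller windows. That is an estimate from how such formulations behave, but your tolerance is wide, and your microscopy and permeability measurements will show both size and connectivity.

I am fairly confident this will give usable discs, so yes, proceed as written.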